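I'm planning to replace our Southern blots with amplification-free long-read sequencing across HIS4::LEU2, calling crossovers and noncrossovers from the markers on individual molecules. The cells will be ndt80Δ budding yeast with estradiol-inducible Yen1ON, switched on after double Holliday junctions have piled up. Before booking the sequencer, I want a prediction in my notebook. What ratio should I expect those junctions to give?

I need to cut off new double-strand breaks before turning on the nuclease, because the answer depends on it. While breaks continue, I expect induction to add more crossovers than noncrossovers. After they stop, I expect about one to one.

Sequencing won't get me around this. A read tells me which markers a molecule carries, but it can't tell me whether that molecule spent hours in a junction or was broken after I added estradiol. I could count perfectly and still credit the old junctions with a skew caused by continuing breakage.

First I'll follow uninduced cells across the window, keeping a blot to see the breaks. Level products and near-background breaks would make the problem unlikely, but at this hotspot I expect climbing noncrossovers.

That means building a REC104-FRB anchor-away version of my strain. I'll give it seven hours of sporulation to make junctions and check that most cells are fully synapsed. Half then gets 1 µg/mL rapamycin, which should bring breaks close to background in about an hour, and half gets DMSO. At hour eight I'll split each again, into 4 µM β-estradiol or vehicle. I need DNA from hours eight and twelve, plus an intermediate sample to confirm that products level off with rapamycin alone.

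After converting counts to fractions of informative reads, I'll divide the eight-to-twelve-hour rise in crossovers by the rise in noncrossovers for the induced rapamycin flask. For DMSO, I'll first take away each product's uninduced rise, or background noncrossovers could bury the skew.

Either number will reflect all the pathways working in those cells. Any bias that rapamycin removes needed continuing breaks, and any left over mainly reflects processing of the old junctions. I'll start the strain now and budget libraries for four flasks.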